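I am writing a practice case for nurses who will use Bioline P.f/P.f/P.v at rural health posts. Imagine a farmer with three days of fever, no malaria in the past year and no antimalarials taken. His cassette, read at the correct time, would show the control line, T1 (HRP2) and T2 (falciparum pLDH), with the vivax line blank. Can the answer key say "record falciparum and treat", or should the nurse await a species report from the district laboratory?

Of the human malaria parasites, only falciparum makes HRP2, whereas this kit's T2 line also appears in some malariae and ovale infections. The species is therefore in doubt when T2 is the only test line. In that situation, a nurse should treat to cover falciparum but leave the species unassigned until expert microscopy or PCR settles it. Labs have not all seen the same behaviour, so services interpreting that pattern should check their lots with PCR-confirmed samples.

Your farmer has T1 as well. Neither malariae nor ovale accounts for that line, and his history gives no reason to suspect HRP2 left over from an earlier illness. Both lines together are the ordinary picture of falciparum, and your key can take the nurse through the usual steps.

1. Confirm that the control line is present and that the cassette was read within the stated time.
2. Write down each line separately: T1 positive, T2 positive and vivax negative.
3. Record falciparum in the register, and include him in the monthly falciparum total.
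4. Look for danger signs such as confusion, convulsions, breathing difficulty or inability to drink. If any is present, give pre-referral treatment and refer him urgently.
5. Otherwise, give the nationally recommended treatment for uncomplicated falciparum straight away.
6. Tell him to finish the course and to return if he worsens or the fever persists.

As with any rapid test, the result does not exclude a second species alongside falciparum, but that would not make the register entry wrong. Nothing in this case calls for an unresolved code, deletion testing or a special check of the kits before acting. Keep the answer as "record falciparum and treat".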